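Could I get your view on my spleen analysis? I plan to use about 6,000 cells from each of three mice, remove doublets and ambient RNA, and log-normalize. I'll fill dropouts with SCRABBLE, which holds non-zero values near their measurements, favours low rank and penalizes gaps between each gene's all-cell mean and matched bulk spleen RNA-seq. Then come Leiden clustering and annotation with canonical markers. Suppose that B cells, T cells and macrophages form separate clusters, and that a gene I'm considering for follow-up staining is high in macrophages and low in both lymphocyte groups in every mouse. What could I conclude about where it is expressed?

SCRABBLE mainly fills zeros using patterns shared across cells, while keeping the measured values close to where they were. The bulk term acts on each gene's average over all cells. Could that drag every cell towards one spleen-wide profile? It would have to constrain cells individually to force that, and an average can be satisfied perfectly well with macrophages high and lymphocytes low. The low-rank term may soften contrasts, but these three lineages are among the strongest patterns in spleen, so it will tend to retain them. Any flattening would also narrow your difference, and you would be seeing a clear one regardless, in three separate animals, with doublets and ambient RNA already dealt with.

So you could conclude that, among these three populations, the transcript is preferentially expressed in macrophages, with much lower levels in B and T cells. That is a good basis for your staining. I would co-stain with a macrophage marker such as CD68, alongside B220 and CD3, expecting the signal mainly in macrophages if the protein follows its RNA.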